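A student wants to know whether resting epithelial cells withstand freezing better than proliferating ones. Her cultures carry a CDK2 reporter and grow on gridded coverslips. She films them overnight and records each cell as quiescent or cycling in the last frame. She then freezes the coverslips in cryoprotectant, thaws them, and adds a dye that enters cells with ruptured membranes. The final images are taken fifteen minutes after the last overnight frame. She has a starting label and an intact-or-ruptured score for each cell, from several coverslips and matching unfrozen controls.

The usual approach is to compare survival between the two starting groups, and its possible flaw is that a starting label can go out of date. Under prolonged stress, many cycling cells become quiescent and then survive better, which lifts the score of the group still called cycling.

To see whether that matters here, follow how the counts arise. Let Q be the survival of already quiescent cells, C that of cells that convert, and P that of cells that keep cycling. Suppose there are N cycling cells and a fraction f converts.

The converters supply N × f × C survivors, and the rest supply N × (1 − f) × P. Adding these and dividing by N gives:

S(initially cycling) = f × C + (1 − f) × P.

If converters are fully protected, C equals Q. Subtracting from Q then gives:

Observed gap = (1 − f) × (Q − P).

When f is large, most of the real gap disappears. That calls for reading CDK2 after treatment, separating the three kinds of lineage, and checking the result in cells unable to enter quiescence.

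Her experiment, however, ends fifteen minutes after labeling, and the cells spend part of that time frozen. Entering quiescence under stress takes hours, whether by losing CDK2 activity or by dividing into CDK2-low daughters. Here f is effectively zero, so the observed gap is simply Q − P. She should use the ordinary comparison.

1. Keep the labels from the last overnight frame.
2. On each coverslip, divide intact cells by starting cells for each group, accounting for any that detached.
3. Check that both groups remain intact in the unfrozen controls.
4. Subtract the cycling fraction intact from the quiescent fraction intact, and report the mean difference with a confidence interval across independent preparations.

The result describes immediate membrane survival. It makes no claim about recovery over the following days.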